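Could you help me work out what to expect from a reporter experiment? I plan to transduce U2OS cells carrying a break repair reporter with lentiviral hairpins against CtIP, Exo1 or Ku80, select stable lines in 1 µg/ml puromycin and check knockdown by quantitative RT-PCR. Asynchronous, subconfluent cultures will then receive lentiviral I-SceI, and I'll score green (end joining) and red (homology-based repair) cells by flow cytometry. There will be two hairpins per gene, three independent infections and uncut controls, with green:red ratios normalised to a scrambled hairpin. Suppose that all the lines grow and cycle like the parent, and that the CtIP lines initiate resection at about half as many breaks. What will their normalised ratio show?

Homology-based repair is largely confined to S and G2, so a knockdown that held cells in G1 could raise green:red without directly affecting repair. That would require a changed cell cycle distribution, however, and your lines grow and cycle like the parent.

The CtIP lines should therefore show a normalised ratio above 1, roughly 2 or somewhat higher. Halving resection initiation should roughly halve the red cells, while unresected breaks remain available for end joining, so green should hold steady or rise. For illustration, half as many red cells and 20% more green would give 2.4. Expect this shift with both hairpins, reflecting a change in pathway choice towards end joining.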